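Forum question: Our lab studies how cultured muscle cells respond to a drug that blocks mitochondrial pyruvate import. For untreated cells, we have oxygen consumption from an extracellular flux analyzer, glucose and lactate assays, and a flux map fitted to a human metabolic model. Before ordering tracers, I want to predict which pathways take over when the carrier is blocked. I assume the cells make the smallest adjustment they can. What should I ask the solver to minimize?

Best answer: Most people would minimize squared or absolute flux differences (MOMA), but that lets arbitrary coefficients pick the bypass. Halve every coefficient in a transaminase reaction and its flux doubles, so recruiting it looks costlier although nothing chemical has changed.

Minimize the shift in metabolite turnover, where the halving and doubling cancel. Treat each reversible reaction as two one-way reactions, in both model and reference. An intracellular metabolite's turnover is coefficient times flux, totaled over its producers. Leave cofactors in. Set carrier flux to zero, retain mass balance and bounds, and minimize Σ|treated turnover − untreated turnover|.

Since you care about particular pathways, follow with a tie-breaker. Freeze that distance and minimize Σ|vᵢ − wᵢ|/|wᵢ|, where v is treated flux and w is untreated flux, using only reactions active before treatment.

Prohibit simultaneous forward and reverse flow if it appears, and confirm that rescaled equations give the same distance. Your exchange measurements leave internal fluxes uncertain, so repeat from several equally good maps. Accuracy for drug responses is not established, so choose tracers that distinguish the predicted bypasses.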